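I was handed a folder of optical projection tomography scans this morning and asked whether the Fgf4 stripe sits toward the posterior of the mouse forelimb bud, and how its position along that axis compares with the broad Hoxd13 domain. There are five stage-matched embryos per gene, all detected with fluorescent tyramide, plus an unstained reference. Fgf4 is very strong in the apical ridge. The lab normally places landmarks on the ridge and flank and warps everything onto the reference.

Strong expression in a landmark tissue makes me pause. That causes trouble when the label is a dark precipitate, which blocks autofluorescence, hides the ridge and lets its signal map down into the mesenchyme. But these embryos were detected with tyramide. There is no dark deposit to hide the anatomy, so I can use the lab's normal procedure.

I'll mark the ridge, the junction with the flank and proportional positions along the axes. Then I'll fit a thin-plate spline to each anatomical volume, make sure it sits well on the reference, and pass the expression channel through the same transformation. With five embryos for each gene, I can take the median at every voxel to get conservative domains, and glance at the mean for their fuller extent.

Does the question demand more than these maps can give? I don't think so. I only need positions along the anteroposterior axis, and nobody is asking me to divide signal between touching layers. I'll overlay the two medians and describe where each begins and ends along that axis.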